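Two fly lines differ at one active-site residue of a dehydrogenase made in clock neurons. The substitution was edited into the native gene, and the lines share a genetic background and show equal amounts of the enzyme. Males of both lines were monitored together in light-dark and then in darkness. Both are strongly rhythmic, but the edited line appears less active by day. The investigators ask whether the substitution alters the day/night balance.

Activity differences between lines arise from background, from the intended change, and from any side effect of the way that change was delivered. Write the expected difference as Δ = background + substitution + expression burden.

The last term matters when tim-Gal4 drives a protein in one group and the controls make none. Unrelated proteins can then move the day/night balance despite normal rhythms, so the term must be estimated by driving proteins such as β-galactosidase and luciferase.

Here both lines make equal amounts of enzyme from the native gene, so the burden term is zero. Their shared background removes the first term. What remains is Δ = substitution, and the ordinary two-group comparison answers the question.

Take each male's mean daytime activity D and nighttime activity N, and form (D − N)/(D + N). Estimate Δ as the edited line's mean minus the unedited line's mean, with a Welch confidence interval, for each lighting condition. Examine D and N separately to confirm which changed. A clear difference can be reported as an effect of the substitution.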